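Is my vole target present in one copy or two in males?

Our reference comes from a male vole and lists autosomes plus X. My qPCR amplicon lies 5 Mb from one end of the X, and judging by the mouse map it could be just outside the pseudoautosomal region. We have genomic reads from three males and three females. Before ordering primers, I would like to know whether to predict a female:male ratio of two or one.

Measure read depth by sex around the amplicon first, because the ratio could also be zero. A male assembly can hide megabases of Y inside its X, which mouse boundaries cannot reveal.

Scale each vole to its autosomal depth, keep uncovered positions, and divide female by male depth in local windows. About two means X-specific, and about one means pseudoautosomal or autosomal. Below roughly 0.3 suggests Y, so females may not amplify at all. Confirm that with male-specific PCR. Genuine Y can miss this cutoff, so test borderline regions too.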